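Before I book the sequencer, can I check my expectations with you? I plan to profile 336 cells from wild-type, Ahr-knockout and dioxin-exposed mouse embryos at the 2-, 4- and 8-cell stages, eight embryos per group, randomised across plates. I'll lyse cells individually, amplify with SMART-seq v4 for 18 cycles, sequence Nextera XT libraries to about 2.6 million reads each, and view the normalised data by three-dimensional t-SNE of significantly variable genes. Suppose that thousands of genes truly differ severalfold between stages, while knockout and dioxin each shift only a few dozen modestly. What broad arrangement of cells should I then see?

I'd expect three main groups, one per stage, with wild-type, knockout and dioxin-exposed cells mingled within each. That means about 48 two-cell, 96 four-cell and 192 eight-cell blastomeres.

Could picking variable genes and running t-SNE manufacture that picture? t-SNE can break continuous or noisy data into islands, and filtering sharpens whatever variation is there. But neither step knows the stage labels, so for the islands to match stage spuriously, something technical would have to track stage, and you've randomised across plates. Thousands of severalfold differences will dominate the distances between cells, and 2.6 million reads is ample to see them. Ordinary PCA on all expressed genes should give the same broad split. A few dozen modest shifts add very little to those distances, so they shouldn't pull the treatments apart, although sister blastomeres may sit together.

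So the expectation holds: cells will group by developmental stage, reflecting real transcriptome differences. Look for the Ahr and dioxin effects by differential expression within each stage, with embryos as your replicates.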